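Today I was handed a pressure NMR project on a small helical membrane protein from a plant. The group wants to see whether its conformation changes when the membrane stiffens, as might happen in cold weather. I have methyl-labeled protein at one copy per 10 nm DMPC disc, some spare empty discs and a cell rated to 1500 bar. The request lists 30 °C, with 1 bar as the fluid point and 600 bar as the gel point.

A disc this small leaves only about four rings of lipid around the protein, so I cannot treat it as bulk DMPC. Simulations suggest that two rings stay disordered and the rest gel late. For a small barrel, the delay is about 600–650 bar, worth roughly 10 °C.

Using P ≈ 60 bar/°C × (T − 25 °C) + ΔP, I get 300 bar with no offset and 900–950 bar with it. The requested gel point could well be fluid. I will start at 27 °C to center the predicted transition in my range.

My helices might give a different offset, even a negative one, so I need proton spectra of both preparations at 100 bar intervals, with 15 minutes to settle each time. I will look for a sigmoidal fall in chain intensity, then verify that it shifts upward on warming and disappears in a low-melting unsaturated analog.

I will pick comparison pressures on either side of the loaded sample's inflection, and describe the upper state as gelled outer lipid with a probably fluid-like inner layer.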